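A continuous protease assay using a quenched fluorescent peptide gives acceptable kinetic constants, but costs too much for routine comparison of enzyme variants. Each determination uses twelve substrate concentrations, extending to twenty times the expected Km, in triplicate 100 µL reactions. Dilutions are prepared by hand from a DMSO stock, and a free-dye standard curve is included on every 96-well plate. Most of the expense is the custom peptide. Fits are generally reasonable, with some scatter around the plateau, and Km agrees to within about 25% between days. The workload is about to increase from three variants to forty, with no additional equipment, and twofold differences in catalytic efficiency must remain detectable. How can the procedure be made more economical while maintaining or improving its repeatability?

Measure kcat/Km directly at low substrate concentration, and reserve full curves for the interesting variants. Well below Km, the initial rate divided by the enzyme and substrate concentrations approximates catalytic efficiency. The plateau points consume most of the peptide and are also the most vulnerable to inner filter effects and poor solubility.

Run each variant at 0.1 and 0.2 times the wild-type Km, in duplicate, on two separate days. Compared with a twofold dilution series from twenty times Km in triplicate, this uses about 1% of the peptide, even at 100 µL. The rate should nearly double between the two concentrations; if it does not, repeat lower. Where reactions reach completion, fit an exponential and divide the rate constant by enzyme concentration, which removes the need for dye calibration.

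For repeatability, prepare one batch of single-use substrate aliquots, keep DMSO constant, and include about 0.01% nonionic detergent to limit adsorption. Keep enzyme well below substrate, retain the inexpensive dye curve, and express results relative to wild type on each plate. Enzyme concentration errors carry straight into efficiency, so quantify all variants identically, ideally by active-site titration.

Validate the approach on the three existing variants first. When separate kcat and Km values are needed, eight concentrations up to five times Km in duplicate will usually suffice.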